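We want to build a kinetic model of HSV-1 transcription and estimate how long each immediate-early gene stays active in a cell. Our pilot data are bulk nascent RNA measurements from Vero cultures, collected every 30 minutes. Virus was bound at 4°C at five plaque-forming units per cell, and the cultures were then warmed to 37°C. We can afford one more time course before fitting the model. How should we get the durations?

Start with one cell, which begins transcribing at time T and then follows a profile f. A lysate averages over cells:

B(t) = mean of f(t − T).

For a pulse of fixed shape, treated as a distribution over time, Var(B) = Var(f) + Var(T). Onsets scattered over hours therefore inflate your durations.

Now write T = E + N, the time to nuclear entry plus the subsequent wait. If these are independent, Var(T) = Var(E) + Var(N). Cold binding addresses only E. Even simultaneous nuclear entry leaves Var(N), which appears to be large.

Temperature narrows T most. For the new series, bind for an hour at 4°C, wash cold, shift rapidly to 39°C at time zero, and hold there. Also raise the multiplicity, m, to about 20. The infected fraction, 1 − exp(−m), already exceeds 99% at five, but contains no information about time. Extra virus brings median onset closer to the earliest onset.

Include time-matched 39°C mocks. The evidence rests mainly on a heat-responsive reporter, so confirm narrowing with a native gene. Your fitted durations will describe 39°C and retain some broadening.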